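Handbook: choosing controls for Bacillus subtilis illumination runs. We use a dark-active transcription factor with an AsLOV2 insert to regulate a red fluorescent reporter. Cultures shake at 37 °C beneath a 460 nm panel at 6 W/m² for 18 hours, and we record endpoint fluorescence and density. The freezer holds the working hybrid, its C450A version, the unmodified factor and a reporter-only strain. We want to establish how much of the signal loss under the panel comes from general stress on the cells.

Most people would reach for the C450A strain and call any drop in its signal stress. That can mistake real switching for toxicity, because the mutant can still turn off during hours of blue light.

1. Use the unmodified factor as the stress control, since it has no LOV domain to switch. Let the reporter-only strain define background.
2. Predict low output from illuminated C450A. The dose is 6 W/m² × 64,800 s, or about 390 kJ/m², and roughly 350 kJ/m² can be enough. That figure comes from E. coli, so check it in Bacillus as follows.
3. Grow every strain lit and dark at 37 °C, and dark at 41 °C for a thermal comparison. Measure broth temperature, because slight warming imitates photoswitching.
4. Calculate fluorescence per unit density to allow for growth, then take 37 °C dark over treated. A hybrid nearing background while the unmodified factor stays high indicates switching.
5. Vary exposure up to the full 18 hours. Unless C450A stays unresponsive throughout, trust it only for brief bench handling.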